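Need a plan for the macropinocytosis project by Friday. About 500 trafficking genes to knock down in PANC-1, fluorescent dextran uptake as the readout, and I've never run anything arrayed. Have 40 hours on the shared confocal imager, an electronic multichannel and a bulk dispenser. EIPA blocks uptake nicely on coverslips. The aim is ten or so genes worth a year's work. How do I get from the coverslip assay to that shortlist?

Screen one siRNA pool per gene in duplicate, using 384-well imaging plates (four total). Four siRNAs pooled can rank genes as reproducibly as their separate scores averaged, for a quarter of the imaging. This varies between labs, so check both formats against another vendor's siRNAs on a pilot subset.

1. Optimize first (8 imaging hours). Reverse transfect about 1,500 cells with 0.05 to 0.1 µL RNAiMAX and 10 nM total siRNA (3 nM for complex pools, which reduce off-targets).
2. At 72 hours, after overnight serum starvation, add fixable 70 kDa dextran (0.5 mg/mL, 30 minutes). Wash cold, fix and counterstain. Proceed once RAC1 knockdown and EIPA separate clearly from non-targeting wells.
3. Screen at 20x, four fields per well, avoiding edges (16 hours). Score dextran area per cell against plate medians, flagging cell loss.
4. Retest 40 genes with three independent siRNAs (10 hours, leaving six spare). Shortlist those where two agree and transferrin uptake is preserved.

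Order the library now, since delivery takes weeks.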